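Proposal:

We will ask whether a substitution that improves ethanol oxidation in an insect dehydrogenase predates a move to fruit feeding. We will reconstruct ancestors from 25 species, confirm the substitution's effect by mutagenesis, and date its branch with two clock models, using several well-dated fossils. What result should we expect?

Review:

Poor clock calibration is the usual objection, but your fossils address it.

However, both dates presuppose one branch assignment, and estimates with a shared premise can match when it is false. Similarly, two antibodies can both miss a protein present in tissue, possibly because its shape hides the targets that each needs.

Your clocks may well agree, and the mutant may work. Yet 25 species could make independent recent gains appear as one ancestral event. The date would then be too old, and a response to fruit feeding could seem to precede it.

A residue's effect cannot confirm that it arose on that branch. Add all usable homologs, especially early offshoots within each lineage, then re-estimate the tree and count origins. If early offshoots lack the residue and separate younger clades carry it, suspect convergence and date each supported gain separately. Until then, report the effect as demonstrated and the timing as provisional.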